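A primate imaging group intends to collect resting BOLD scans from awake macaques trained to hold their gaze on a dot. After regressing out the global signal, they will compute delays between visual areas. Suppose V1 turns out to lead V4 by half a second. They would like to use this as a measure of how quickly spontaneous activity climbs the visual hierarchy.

**1. Why doesn't the half second establish neural propagation?**

BOLD reports activity through a vascular response with regionally varying timing. In healthy young humans, stimulating visual cortex all at once produces a lag pattern resembling the resting one. For macaques, assume that response timing could contribute by an unknown amount.

**2. Doesn't removing the global signal solve this?**

It cannot be counted on to. In humans, lags within resting networks modestly track global-signal lags.

**3. What should the group do?**

Labs get differing results, so the group should check in the same animals. They should present a wide-field checkerboard reversing at 6 Hz, in ten cycles of 6 s on and 24 s off. They then cross-correlate task voxels with the activated region's mean, and resting voxels with the gray matter mean. Within the activated region, they center the two lag maps and compare pattern and size. A clear mismatch would justify considering transport or neural timing. If the checkerboard reproduces the pattern, with V1 about half a second ahead, they should report the delay as plausibly vascular and calculate no propagation speed.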